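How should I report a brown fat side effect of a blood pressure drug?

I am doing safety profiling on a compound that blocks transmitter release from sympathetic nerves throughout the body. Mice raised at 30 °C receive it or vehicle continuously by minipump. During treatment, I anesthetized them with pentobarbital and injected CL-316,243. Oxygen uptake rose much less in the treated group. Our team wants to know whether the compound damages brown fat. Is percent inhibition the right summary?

Best answer: Remeasure the mice awake before calculating anything. CL-316,243 needs no nerves to activate fat, but the response still depends on the heart and lungs supplying more oxygen. Pentobarbital suppresses both, and your compound blocks the system that would probably compensate. You could therefore see a large inhibition with undamaged fat, even with matched anesthetic doses and saline controls.

The support for this comes from one mouse model of sympathetic loss, and the circulatory mechanism is inferred. Here is how to find out whether it applies to your drug.

Weigh the animals and put each in its own metabolic cage at 33 °C, without anesthetic. Record through about 90 minutes of acclimation. Inject saline to capture the effect of handling, and let the trace settle for an interval chosen from pilot runs and shared by both groups. Then inject the agonist under the skin at 1 mg/kg and record for three hours.

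Average energy expenditure across the sustained response, starting with a window of 40–180 minutes and confirming that neither injection spike intrudes. Subtract the settled baseline. Fit `response ~ treatment * sex + body mass`, compare treatments separately in males and females, and see whether movement accounts for any difference. Much of your gap may close, although some could persist.

Next, test for damage directly. Digest fresh brown fat with collagenase and read steady oxygen consumption at baseline and after adding, in order, 1.25 µM agonist, 1 µM oligomycin, and 10 µM FCCP. Run treated and vehicle samples together, then repeat with the chambers exchanged. Report basal rates and rates divided by basal. Those ratios only describe responsiveness, so also weigh the depots and quantify UCP1 and respiratory chain proteins. If the tissue is normal throughout, any remaining whole-body effect probably originates outside brown fat.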